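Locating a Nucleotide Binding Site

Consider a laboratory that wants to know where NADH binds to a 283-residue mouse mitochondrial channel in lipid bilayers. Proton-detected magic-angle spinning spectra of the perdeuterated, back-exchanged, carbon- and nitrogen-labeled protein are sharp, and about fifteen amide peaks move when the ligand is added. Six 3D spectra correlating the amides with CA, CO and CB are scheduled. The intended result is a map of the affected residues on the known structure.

Add one complete pair of linking experiments to the schedule before acquisition begins, either a 4D CO/CA pair or a 3D nitrogen pair. A moving peak locates nothing until it is assigned, and the six standard spectra may let automation place only a quarter of a protein this large. They group carbons through a shared amide peak, so amide overlap confuses the groups, while similar carbon shifts admit several neighbors. Either extra pair can roughly double coverage.

Begin with (H)CANH, and use short trials to judge the sensitivity and duration of the longer experiments. Where signal permits, record (H)COCANH and (H)(CO)CACONH, considering nonuniform sampling to save time. The first joins each amide to its own CO and CA, and the second joins it to those of the preceding residue. Neighbors are thus matched on two carbons at once. Alternatively, record (H)N(CA)(CO)NH and (H)N(CO)(CA)NH, which connect each amide to N(i−1) and N(i+1), respectively.

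Define all eight experiments in the FLYA library. Use tolerances of 0.07 ppm for protons and 0.4 ppm for heteronuclei, with ten runs, a population of 50 and 15,000 iterations. Retain shifts that agree in at least 80% of runs, and count only stretches of two or more residues, each having at least two assigned backbone atoms.

Repeat the calculation with subsets of the peak lists. When coverage flattens, turn to manual extension, since additional spectra are likely to contribute little. Inspect every automated stretch, preferably in the 4D data, before placing any shift change on the structure. Agreement among runs does not prove correctness.

These expectations rest on limited experience with well-ordered protein, and they show neither that one pair is more efficient nor that a standard spectrum can be omitted. Signals lost to motion or incomplete back-exchange will remain missing. Mark unassigned residues as unknown on the binding map, since they may also contact the ligand.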